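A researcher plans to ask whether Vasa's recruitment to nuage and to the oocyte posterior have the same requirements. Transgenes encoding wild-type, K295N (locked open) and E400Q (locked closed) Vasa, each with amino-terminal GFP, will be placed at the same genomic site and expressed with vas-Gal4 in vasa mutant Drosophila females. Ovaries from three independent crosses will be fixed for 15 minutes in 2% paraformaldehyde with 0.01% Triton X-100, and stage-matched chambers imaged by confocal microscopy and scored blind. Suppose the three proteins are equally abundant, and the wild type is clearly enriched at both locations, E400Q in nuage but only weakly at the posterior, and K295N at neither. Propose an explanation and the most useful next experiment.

If I follow a Vasa molecule through a nurse cell, it binds ATP and RNA, closes, hydrolyses the ATP and lets go. It can visit nuage repeatedly and still be free to pass through a ring canal and meet Oskar at the oocyte posterior. As K295N, it cannot form a stable closed complex, so it has little grip. As E400Q, it clamps on but releases poorly, so it could remain in the first compartment that captures it.

Could GFP or Gal4 expression be misdirecting it? That would require an artefact selective for the mutants, because the wild type has the same tag, insertion site, driver and abundance and reaches both destinations. I think that is unlikely. Extraction during fixation also looks minor, since the detergent is very dilute, crosslinking begins alongside it, and the wild type keeps both pools.

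I also consider the cell that the molecule has been living in for days. Without functional Vasa, transposon silencing and oocyte patterning can falter, so there may be less Oskar waiting at the posterior even in a stage-matched chamber. That could plausibly account for much of the weak E400Q signal. The localization difference would still be real, but its cause would be indirect.

My favoured explanation is that the requirements differ: the closed, RNA-bound state suffices for nuage accumulation, whereas efficient posterior accumulation needs the complete ATPase cycle, probably to release Vasa from nuage. I would next express the same three transgenes in females with one functional vasa copy and co-stain for Oskar. If E400Q stays in nuage and remains weak at a posterior with normal Oskar, the defect belongs to the molecule, and photobleaching can then test for slow release. If posterior enrichment returns, Vasa activity is needed to prepare or supply that site, but each recruited molecule need not cycle.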